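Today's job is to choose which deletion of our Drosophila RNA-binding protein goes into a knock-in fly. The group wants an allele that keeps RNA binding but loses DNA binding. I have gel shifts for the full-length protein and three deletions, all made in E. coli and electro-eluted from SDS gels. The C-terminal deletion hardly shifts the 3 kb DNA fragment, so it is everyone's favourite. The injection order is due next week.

The choice rests on that weak shift being a property of the protein. Bacterial RNA can stay with an RNA-binding protein through SDS, boiling and electro-elution, and hide its DNA binding. Our favourite might simply carry more RNA, and we would spend months on the wrong fly. I need to rank the constructs again with the RNA removed.

1. I'll incubate 500 ng samples of each with buffer, 2 units of DNase I, or RNases A and T1 (0.5 and 20 units) for 30 minutes at 37°C. Stained 1% agarose will show which enzyme removes which band.

2. For the deciding comparison, I'll split each stock, pretreat one portion with the lowest RNase dose that clears the RNA, and mock-incubate another. DNase stays out because it would destroy my probe. I'll save RNase-free protein for the RNA-binding tests.

3. I must confirm that each treated protein remains soluble, shows no RNA on a gel, and has an A260/280 near 0.5–0.7 once digestion products are removed. A precipitated construct would look just like the mutant we want. My fallbacks are anion exchange or on-column 4–8 M urea washes with refolding. Their effects on DNA binding are untested, so I'd process the full-length protein alongside.

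4. I'll titrate both portions, starting with 0.1–0.8 µg against 10–15 ng DNA for 30 minutes at 37°C. Aliquots must match in age, because the RNA can decay in the fridge.

5. I'll run DNA alone, DNA with every carried-over RNase concentration, and both portions without probe. RNase A can bind DNA, and co-purified DNA can run more slowly after digestion, imitating a shift.

Binding counts if free probe disappears progressively and no control explains the new band. I'll nominate the deletion only if it still fails when clean and soluble, while retaining RNA binding. Evidence for masking covers very few proteins, so the ranking may hold. Either way, these gels won't establish what happens inside a fly.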